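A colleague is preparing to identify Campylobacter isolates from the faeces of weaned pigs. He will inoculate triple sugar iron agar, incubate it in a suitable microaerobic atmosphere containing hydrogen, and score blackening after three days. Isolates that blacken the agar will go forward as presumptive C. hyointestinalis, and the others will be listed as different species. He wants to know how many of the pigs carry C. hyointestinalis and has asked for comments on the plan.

Keep the unblackened tubes and score them again on day five before excluding anything. The reason comes from a relative, C. fetus subsp. venerealis. In cysteine medium with lead acetate strips, some of its biovar intermedius isolates are negative for hydrogen sulfide at 72 hours. Most of those become positive by five days, and a few remain negative even then.

Whether pig C. hyointestinalis behaves that way on triple sugar iron agar is an open question, since the organism, medium and indicator all differ. If it does, his plan would undercount carriers, and finding out costs little.

He should use a consistent inoculum, carry an uninoculated tube and known positive and negative strains through all five days, and log the two readings separately. He should then identify late positives and lasting negatives by MALDI-TOF or a validated species PCR. The transporter PCR used for C. fetus biovars does not answer this species question.

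The review's recommendation is to run the first batch this way, and to drop the three-day exclusion rule if it loses any confirmed C. hyointestinalis.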